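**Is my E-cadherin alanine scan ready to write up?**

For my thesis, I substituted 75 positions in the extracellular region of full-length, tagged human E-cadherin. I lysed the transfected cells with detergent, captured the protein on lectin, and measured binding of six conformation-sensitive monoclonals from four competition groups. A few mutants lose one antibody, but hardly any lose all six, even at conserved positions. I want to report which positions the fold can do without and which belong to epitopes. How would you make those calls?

I would collect one more dataset before making either call. The number of mutants that appear globally misfolded depends partly on how the antigen is presented. A region can look almost untouched in a lysate ELISA yet show widespread losses when the protein is stained in cells. Detergent, lectin selection, and excess reagent are all possible contributors.

1. **Repeat the panel on fixed, permeabilized cells by flow cytometry.** This matters most. Include mutants that looked fine on plates, since that is where missed defects would be. If 75 is too many, be sure to keep the conserved and buried positions.
2. **Work in the linear range.** Titrate each antibody, and the ELISA lysate, against wild type. Aim for a flow signal exceeding five times background.
3. **Normalize the readings.** Percent binding is 100 × (mutant − mock)/(wild type − mock). Exclude mutants with tag expression under roughly 40% of wild type from the folding calls.
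4. **Use one criterion throughout.** A mutant is possibly globally misfolded when all six antibodies give less than 50%.
5. **Compare by position and by region.** Score binding as retained in both assays, impaired in both, or format-dependent. Replicates will tell you whether a difference is just noise near the threshold.
6. **Investigate the conflicts.** Measure surface delivery or cell adhesion, remembering that a folded cadherin can also fail to adhere.
7. **Assign epitopes last.** Among unflagged mutants, look for binding below 25% with one antibody and above 75% with its noncompeting controls. View each candidate on the structure, as residues that brace an epitope can meet these thresholds too.

Don't discard your ELISA data, because flow can overlook an epitope residue that plates reveal. Support for large format differences is also limited, and much of your scan may agree. If you must submit before checking, say that binding was retained by solubilized, lectin-captured protein and that the fold's tolerance remains to be established.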